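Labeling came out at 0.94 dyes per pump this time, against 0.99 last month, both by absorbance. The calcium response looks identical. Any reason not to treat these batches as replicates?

No, I'd treat them as replicates. The difference between 0.94 and 0.99 is about 5%, which is within the normal uncertainty of a labeling ratio measured by absorbance. The protein estimate, the baseline and ordinary pipetting can each move it that much. Both batches carry essentially one dye per pump, and the matching calcium response is good evidence that they report the same thing.

When you combine the data, a few habits will help:

- Express each response as a percentage of its own starting fluorescence, after subtracting background and correcting for dilution. This removes small differences in labeling, protein concentration and lamp output.
- Average repeated runs within each batch, and keep the batches identifiable in your plots. Two labelings count as two independent labeling replicates, however many cuvettes you measure.
- Describe them according to where the protein came from. Separate purifications capture variation between preparations, while two labelings of one stock show that the labeling and assay are reproducible.

There is no need to relabel, repeat the absorbance measurements or scale the results by the labeling ratio. In the methods, simply report 0.94 and 0.99 dyes per pump for the two batches.

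If you have material to spare, freeze a few aliquots of this batch, protected from light, to run alongside the next one as a same-day reference.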